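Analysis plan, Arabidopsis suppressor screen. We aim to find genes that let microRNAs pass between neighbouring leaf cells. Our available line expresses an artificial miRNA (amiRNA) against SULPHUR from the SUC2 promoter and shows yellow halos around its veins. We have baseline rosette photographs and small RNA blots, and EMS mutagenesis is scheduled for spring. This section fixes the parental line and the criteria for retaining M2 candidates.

Screening for lost halos is the obvious choice, but halos partly reflect phloem delivery through primary plasmodesmata and can survive real movement defects. We will instead express the amiRNA from epidermal ATML1, so that bleaching requires crossing secondary plasmodesmata into mesophyll.

We will select partially regreened blades, scoring chlorotic area divided by rosette area against the parent, and favour plants whose epidermal SULPHUR mRNA remains silenced. Low amiRNA abundance alone will not exclude a candidate. We will first measure its mesophyll/epidermis amiRNA ratio, since a value below the parent's suggests impaired movement.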